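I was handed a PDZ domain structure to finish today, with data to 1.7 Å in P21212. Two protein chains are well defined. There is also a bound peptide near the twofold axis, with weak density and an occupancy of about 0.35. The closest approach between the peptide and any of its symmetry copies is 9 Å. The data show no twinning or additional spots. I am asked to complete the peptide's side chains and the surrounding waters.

I will build the peptide directly in the measured cell, at partial occupancy. An occupancy near a third would make me consider a temporary tripled cell if the molecule overlapped its symmetry mate, since two superimposed densities would then need separating. Here the nearest mate is 9 Å away, so this density is faint but belongs to one peptide, and a supercell would have nothing to separate. I will lower the contour, fit the supported side chains and waters, refine a grouped occupancy, and check rotamers, R-free and the difference map.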